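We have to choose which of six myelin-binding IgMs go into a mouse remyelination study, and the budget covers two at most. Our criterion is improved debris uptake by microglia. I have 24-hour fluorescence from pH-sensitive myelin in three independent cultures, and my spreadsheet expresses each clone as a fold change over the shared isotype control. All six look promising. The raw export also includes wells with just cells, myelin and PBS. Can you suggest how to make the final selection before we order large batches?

First establish whether any clone deserves to advance. Isotype IgM can suppress uptake, so all six could look promising while doing nothing. A shared denominator preserves their order but can exaggerate every benefit.

Assuming PBS is your antibody vehicle, calculate background-subtracted clone/PBS, isotype/PBS and clone/isotype within each culture, with confidence intervals from the log ratios. Suppression is thinly documented, and isotype/PBS will show whether you have it. Shortlist clones whose intervals exceed 1 against both PBS, for stimulation, and isotype, for specificity. Order up to two with the highest clone/PBS. If none qualifies, postpone the animal work.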